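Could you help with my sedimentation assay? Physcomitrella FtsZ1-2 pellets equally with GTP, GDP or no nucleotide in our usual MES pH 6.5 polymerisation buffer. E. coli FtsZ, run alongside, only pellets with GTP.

Your FtsZ1-2 is most likely aggregating at pH 6.5. That buffer favours E. coli FtsZ assembly, but this protein tends to precipitate even at neutral pH, and extra salt makes it worse. Try pH 10, bearing in mind that rates there may not reflect those in the stroma. Your control shows that the GTP and spin are working.

The quickest test is to spin the stock alone at your assay speed, then dilute the supernatant to 7.5 µM in MES pH 6.5 or 37.5 mM glycine pH 10, each with 100 mM KCl, 5 mM magnesium chloride and 5% glycerol. Adjust the pH with KOH, since sodium inhibits it. Give each 5 mM GTP or GDP for 15 minutes at 25 °C, spin, and load equal proportions of pellet and supernatant. That helps separate these causes:

1. The buffer precipitates it. In this case the GDP pellet shrinks at pH 10, and you can simply work there. If it only partly improves, compare pH 9.5 with 150 mM KCl against pH 10.5 with 50 mM, and leave out any calcium.
2. The stock is already aggregated, which is likely if it was purified near neutral pH or in high salt. Much of it will disappear in the first spin. Preclear before every assay and remeasure the concentration. If losses are large, make a fresh prep in glycine pH 9.5 with 50 to 150 mM KCl, 1 mM magnesium chloride and 5% glycerol from lysis onward. Gel filter, freeze single-use aliquots, and check for leftover transit peptide in the construct.
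3. It forms stable polymers using nucleotide carried through purification. Suspect this if precleared protein still pellets everywhere, and use negative stain EM to distinguish filaments from amorphous clumps. Try disassembling them with EDTA on ice, then gel filter before restoring magnesium.

Include one tube that you incubate and empty without spinning, then rinse with sample buffer. Protein stuck to the wall looks just like a nucleotide-independent pellet on a gel.

If it becomes soluble but no longer pellets with GTP, it may be making filaments too short to sediment. Try 10 µM protein or an equimolar mix with moss FtsZ2, since plant FtsZ1 and FtsZ2 coassemble. Should the background persist, switch to right-angle light scattering, where you can record a baseline before adding GTP.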